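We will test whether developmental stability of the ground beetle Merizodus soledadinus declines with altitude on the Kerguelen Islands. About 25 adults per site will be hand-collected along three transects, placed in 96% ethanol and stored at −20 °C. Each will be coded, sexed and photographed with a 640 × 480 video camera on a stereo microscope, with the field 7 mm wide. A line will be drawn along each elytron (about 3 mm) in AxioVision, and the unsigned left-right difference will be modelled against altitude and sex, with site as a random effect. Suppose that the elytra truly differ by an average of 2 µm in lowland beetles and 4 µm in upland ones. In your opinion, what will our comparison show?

A 7 mm field spread over 640 pixels gives about 11 µm per pixel, and each elytron length depends on placing two endpoints on that grid. That is ample for measuring body size, but the asymmetries sought are only about a fifth to a third of a pixel.

Assuming roughly one pixel of error per length, the left-right difference has a standard deviation of about 15 µm from measurement alone. Taking unsigned values turns this noise into apparent asymmetry. Because the variances add, lowland beetles would average roughly 12.1 µm and upland beetles 12.6 µm. The true doubling shrinks to a gap of about 0.5 µm, against individual scatter near 9 µm. Detecting it would take thousands of beetles per group.

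Your comparison will therefore almost certainly show no altitude effect, even though one exists. Before collecting, develop imaging repeatable to about 1 µm, then remount and remeasure pilot specimens. Proceed only if a side-by-individual analysis shows that real asymmetry clearly exceeds measurement error, or choose traits with larger asymmetries.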